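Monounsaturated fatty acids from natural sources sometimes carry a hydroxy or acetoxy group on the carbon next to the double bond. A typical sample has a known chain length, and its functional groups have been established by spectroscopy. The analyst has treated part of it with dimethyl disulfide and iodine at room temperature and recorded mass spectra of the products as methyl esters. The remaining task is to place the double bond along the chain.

The usual approach is to find an adduct 94 mass units above the starting compound and read its cleavage ions. With allylic substrates, that adduct may be missing. Acetates barely react in a day, and after four days they give mainly two isomeric mono(methylthio) alkenes, roughly 60% together. Tris(methylthio) products make up only about a quarter. Free alcohols do give mainly the normal adduct within a day, but hydrolysis in acetonitrile/HCl destroys it and leaves mostly the same thioethers.

First, establish the sample's history. Seek the normal adduct for an alcohol that has not been hydrolyzed after derivatization. Otherwise, begin with the thioethers, which lie 12 units below the acetate or 30 above the alcohol. Tris products are another 94 higher. A methyl acetoxyoctadecenoate thus gives 342 and 436.

Next, let R and R′ be the masses of the groups flanking the three-carbon allylic unit. Cleavage beside the sulfur-bearing carbon gives 86 + R from one thioether and 86 + R′ from the other. Tris products, which may occupy several stereoisomer peaks, give 60 + R and 60 + R′.

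Examine spectra across each peak and report unresolved isomers as mixtures. A small, earlier peak with a matching spectrum is probably cis material. Confirm the main trans thioethers by proton NMR in CDCl3, looking for olefinic signals near 5.17 and 5.40 ppm with 15 Hz coupling, the sulfur-bearing methine near 2.99, and S-methyl near 1.97.

Finally, locate the oxygen, since a single substrate yields both isomers. Hydrogenate a separate portion over Adams' catalyst before any hydrolysis, acetylate, methylate, and read the alpha-cleavage ions. The oxygen marks one end of the unit, and the original double bond joined the remaining two carbons.

These proportions rest on limited evidence from trans compounds. Recheck them with a standard when changing time, temperature or iodine loading.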